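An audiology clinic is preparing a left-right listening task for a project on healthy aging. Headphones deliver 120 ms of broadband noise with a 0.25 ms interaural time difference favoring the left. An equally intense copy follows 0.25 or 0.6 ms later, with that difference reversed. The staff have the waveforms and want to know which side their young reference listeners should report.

With delay D and interaural difference T, the copies arrive D+T apart on the left and D−T apart on the right. Adding them gives gains of 2|cos(πf(D+T))| and 2|cos(πf(D−T))| at frequency f. Compare these across the spectrum.

At D = T, the right gain is always maximal, so predict right.

At 0.6 ms, a left-ear notch near 590 Hz also suggests right, but the stronger ear alternates across frequency, leaving little pull. Predict left. Although long-term phase is neutral, the overlap favors the lead, plausibly because listeners emphasize timing while each band's envelope rises.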